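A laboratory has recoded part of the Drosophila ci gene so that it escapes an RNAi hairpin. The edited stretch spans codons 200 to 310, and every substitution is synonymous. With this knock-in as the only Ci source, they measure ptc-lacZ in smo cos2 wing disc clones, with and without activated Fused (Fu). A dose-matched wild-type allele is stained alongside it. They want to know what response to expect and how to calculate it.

Start from what produces the signal. Loss of Cos2 blocks Ci processing, so full-length Ci accumulates and gives an intermediate reporter level. Activated Fu then raises the activity of that Ci through its phosphorylation sites.

This second step can fail or reverse when Cos2 is absent and the protein also lacks a Fu site cluster. The edited stretch covers S218 and S286/T294, but synonymous changes leave every amino acid in place. The protein is wild type, so the ordinary prediction of strong stimulation applies.

Measured intensity is reporter output multiplied by a staining and imaging factor shared within an experiment. Dividing by the anterior-posterior border intensity of wild-type discs from that experiment cancels the factor:

Activity = clone intensity / wild-type border intensity.

The matched clones differ only in added kinase, so:

Fu effect = activity with Fu − activity without Fu.

Expect roughly a doubling, to about the border level, for both alleles. Compare their Fu effects directly, and stain full-length Ci to check that recoding has not altered expression.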